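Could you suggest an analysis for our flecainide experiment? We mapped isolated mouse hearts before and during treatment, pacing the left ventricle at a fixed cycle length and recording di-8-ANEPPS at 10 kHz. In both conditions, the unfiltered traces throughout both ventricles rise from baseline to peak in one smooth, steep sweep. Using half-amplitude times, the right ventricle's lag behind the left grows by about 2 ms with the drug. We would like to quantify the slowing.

Your existing activation times are suitable. Half-amplitude timing becomes misleading when a right ventricular upstroke rises quickly and then creeps to its peak, probably because the septum shows through the thin wall. That shape calls for derivative timing. Your traces rise in a single sweep in both conditions, and your dye and sampling would have resolved a second phase, so proceed normally.

1. Keep the 50% crossing, interpolate between frames and process both conditions identically.
2. Draw matching left and right ventricular regions for each heart, leaving out the tissue immediately around the pacing electrode.
3. Subtract the mean left time from the mean right time, and average over several steadily captured beats.
4. Fit local planes to each activation map. Speed is the reciprocal of the magnitude of the fitted time gradient. Compare matching directions of propagation.
5. Calculate the treated-minus-baseline change for each heart, and report its mean and confidence interval with hearts as the replicates.

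You can read the increased lag as later activation, consistent with sodium channel block. The speed maps will show whether both ventricles slow similarly.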